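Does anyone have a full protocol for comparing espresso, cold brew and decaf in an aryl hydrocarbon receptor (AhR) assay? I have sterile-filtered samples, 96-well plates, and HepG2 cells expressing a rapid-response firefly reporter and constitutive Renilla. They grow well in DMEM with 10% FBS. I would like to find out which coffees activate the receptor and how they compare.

What matters most is taking the cells out of DMEM during treatment. Protecting it from light does not stop it from driving the reporter as much as a few hundred times higher than phosphate-buffered saline (PBS) does. FBS knocks off anything from roughly a third to nearly the whole effect, differently each run. Coffee added to medium can therefore look weak and irreproducible.

1. Plate the cells in their usual medium one day ahead.
2. Make treatments in warm PBS without calcium or magnesium. Begin at 10% coffee by volume, and pilot dilutions to find doses that neither harm cells nor saturate the response.
3. Equalize solvents everywhere, for instance at 10% water and 0.1% DMSO.
4. Assign at least three wells each to vehicle, coffees and a known agonist. Repeat that layout with the antagonist CH-223191 at 10 µM.
5. Draw off the medium, wash gently with PBS, and add 100 µL per well.
6. Leave for four hours at 37°C. Cells loosen without calcium, so inspect them before carefully aspirating and lysing.
7. Calculate fold induction = (well firefly/Renilla) ÷ (mean vehicle firefly/Renilla in the same fluid). A drop with antagonist supports AhR involvement, though a partial drop does not rule it out.
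8. Redo the key comparisons in pure adult human serum. It is nearly as quiet as PBS but can invert rankings, so label every result with its fluid.
9. Confirm hits through CYP1A1 mRNA in either fluid. Choose serum for CYP1A1 protein, which may be undetectable in PBS, and for longer treatments, which need nutrients.

This advice rests on carcinoma cells and few replicates. Check it over several days with vehicle in PBS, human serum and your medium, with and without antagonist, looking for a consistently low baseline that barely falls. Treat small gaps between brews cautiously, and draw no conclusions about coffee drinkers.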